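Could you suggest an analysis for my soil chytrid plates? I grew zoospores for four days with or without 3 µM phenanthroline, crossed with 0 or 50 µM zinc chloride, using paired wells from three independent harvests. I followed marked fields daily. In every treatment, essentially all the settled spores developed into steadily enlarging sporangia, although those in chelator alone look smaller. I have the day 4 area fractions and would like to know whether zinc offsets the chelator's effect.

Your day 4 measurements can answer this directly. An endpoint taken in chelator becomes misleading when spores stop developing, since area cannot reveal which of them remain alive. Such plates need extra days in untreated medium. Your spores kept developing in all treatments, so there is no stalled population for that step to uncover.

Here is how I would proceed.

1. Verify that starting densities were comparable, and exclude any mineral deposits from the image masks.
2. Compare zinc alone with the untreated control to see whether the supplement changes growth by itself.
3. Estimate the benefit as mean coverage with both additives minus mean coverage with phenanthroline alone.
4. Test that contrast by beta regression with zinc, phenanthroline, their interaction and a random harvest effect. Apply a multiplicity correction across the contrasts you report.
5. Plot all four groups so readers can see how much of the deficit is restored.

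Describe a positive result as improved growth during exposure. Leave the mechanism open, because zinc could just be tying up the phenanthroline.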